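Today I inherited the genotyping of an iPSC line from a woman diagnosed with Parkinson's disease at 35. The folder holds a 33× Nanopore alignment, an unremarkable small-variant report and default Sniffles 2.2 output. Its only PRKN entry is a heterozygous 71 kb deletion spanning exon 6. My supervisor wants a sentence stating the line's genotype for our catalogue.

I should plot depth before naming a genotype, and write "undetermined" meanwhile. With uneven coverage, Sniffles' filter for events over 50 kb can pass this deletion while removing a bigger one on her other allele. I'll bin coverage across PRKN plus a few megabases each side, looking for 0.5, 1.5 or 2 times baseline. Rerunning with `--long-del-coverage 1.5` may rescue a deletion, though this lightly tested setting needs backing from depth and junction reads. Large gains may show only in depth, even after tuning and realignment. Any second variant will need phasing.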